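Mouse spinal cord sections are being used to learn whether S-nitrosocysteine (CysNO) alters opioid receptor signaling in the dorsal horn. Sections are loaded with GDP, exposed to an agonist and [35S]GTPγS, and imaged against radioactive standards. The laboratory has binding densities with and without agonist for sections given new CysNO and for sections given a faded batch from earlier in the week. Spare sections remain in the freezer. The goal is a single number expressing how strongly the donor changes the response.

The right comparison follows from what produces each density. A section contributes basal binding, and agonist adds a receptor-driven increment. Call the untreated increment R. Treatment can shift basal binding as well, so each condition needs its own subtraction.

Fresh donor leaves an increment fR, and faded donor leaves aR. Their ratio is f/a, which equals the desired f only when a is 1. Fading cannot establish this, since color reports the donor and says nothing about the activity of its products. In rat brain sections, CysNO aged for two days in light and air can push a close to zero, even for muscarinic responses that fresh donor enhances. Whenever a is smaller than f, true inhibition masquerades as enhancement. The evidence is narrow, so a must be measured in spinal cord.

1. Obtain f from newly made donor. Combine equal volumes of 100 mM sodium nitrite, 150 mM HCl and 100 mM cysteine, wait ten minutes in the dark, add 1.5 volumes of 100 mM NaOH, and measure the concentration near 335 nm.
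2. Run untreated, pH-matched vehicle, fresh and faded conditions together. Treat for an hour during GDP loading, in darkness, with 1 mM EDTA and without dithiothreitol.
3. Calculate 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal). This gives 100f and 100a separately.
4. Estimate a for several receptors, including one largely insensitive to fresh donor, such as adenosine A1. Uniform collapse suggests nonspecific interference. The faded batch qualifies as a control only if it behaves like untreated and vehicle conditions.
5. Add 1 mM dithiothreitol during labeling. A thiol-reversible modification predicts that f returns to 1.
6. Substitute fresh S-nitrosoglutathione, nitroprusside and 8-bromo-cGMP in turn. A reversible change restricted to S-nitrosothiols favors S-nitrosylation, although S-thiolation could also produce it.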